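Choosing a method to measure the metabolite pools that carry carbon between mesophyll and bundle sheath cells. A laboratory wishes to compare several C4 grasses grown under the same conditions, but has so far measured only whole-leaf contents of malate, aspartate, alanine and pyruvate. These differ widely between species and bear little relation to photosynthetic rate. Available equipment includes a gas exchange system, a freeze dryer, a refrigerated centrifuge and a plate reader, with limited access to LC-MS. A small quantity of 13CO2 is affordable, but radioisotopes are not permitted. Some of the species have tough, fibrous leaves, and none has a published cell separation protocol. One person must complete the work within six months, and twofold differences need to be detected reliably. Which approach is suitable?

The most suitable approach is 13CO2 labelling of intact leaves, with LC-MS used to find the fraction of each metabolite that takes part in photosynthesis. Whole-leaf contents mislead because much of the material, especially malate, is stored in vacuoles or other cells. Labelling distinguishes these pools without cell separation, so tough leaves are little obstacle.

Leaves should reach steady photosynthesis in the gas exchange system, then receive about 420 ppm 13CO2 in otherwise CO2-free air under the same conditions, in a chamber that flushes in a second or two. One litre makes over 2,000 L of this mixture. They must be frozen while still illuminated, for example by freeze-clamping through a film window, because shading changes the pools within seconds.

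A pilot on two contrasting species, sampled at 0, 5, 10 and 20 s and 2, 10, 20 and 40 min, will show when labelling levels off and whether aspartate is mostly labelled by 2 min, as it should be. The main comparison then needs 5, 10 and 20 s and one time on the plateau, with five or six plants per species and a few unlabelled controls. Five species would take about 130 samples including the pilot, and this replication should detect twofold differences if variation between plants is around 25 to 30%.

Total contents can be measured enzymatically on the plate reader, using the same frozen powder, with spike recoveries for each species and pyruvate assayed promptly. The active pool is the total multiplied by the plateau fraction of molecules labelled, corrected for natural abundance and expressed per leaf area. If labelling is still creeping upwards, extrapolating the slow phase back to zero reduces the contribution from storage.

For malate, even a flat plateau is an upper bound, because non-photosynthetic malate can label over minutes. Aspartate, which is nearly all active, serves as a clock, assuming both active pools label at similar rates. Regress percent unlabelled malate on percent unlabelled aspartate across individual 0 to 20 s samples, and take 100 minus the intercept as the active percentage. The gap from the plateau varies and may be small, so compare both estimates in each species.

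Allow two months for setup and the pilot, two for sampling and two for analysis.

This method gives the active pool summed over both cell types. If the concentration gradient itself is essential, leaves can be fractionated by grinding and sieving in liquid nitrogen, with PEP carboxylase and Rubisco as markers, but that is realistic for only one or two species in the time. Protoplast and strand isolations suit enzyme measurements but are too slow to preserve these metabolites.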